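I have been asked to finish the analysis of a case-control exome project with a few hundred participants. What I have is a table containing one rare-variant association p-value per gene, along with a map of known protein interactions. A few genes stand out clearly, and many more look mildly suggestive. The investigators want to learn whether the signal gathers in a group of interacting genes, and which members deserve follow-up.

A rushed HotNet2 run on just the significant genes would miss most of what the network could add, if it ran at all. Too little heat spreads to rescue genes that start cold, so I would get back little beyond the known hits. Rushing the other way, with the top 50 or 100, could produce a convincing module in which most genes are false. Null genes that I supply are the main source of those errors. Nor will I cut at a bend in the local FDR curve, which can land far too early or far too late with data like these.

I need a short list that reaches beyond significance.

1. I sort all m p-values from smallest to largest. At rank i, I calculate q(i) as the minimum of m × p(j)/j over j ≥ i.
2. I retain genes that are in the network and have q < 0.5.
3. If fewer than 20 remain, I use the 20 network genes with the lowest p-values. This is the usual outcome and no reason to stop, because weak tests still rank many causal genes highly.
4. I set their heat to −log p, set all other genes to zero, and run HotNet2.
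5. I report all four settings of the edge threshold δ and flag recurring genes, since there is no accepted way to pick one setting.
6. I examine each member's own evidence. With only a couple of hundred participants, about half could be false even in a significant subnetwork. Strong isolated hits go in a separate table, because HotNet2 overlooks them.

Twenty is a practical floor supported only by simulation, and a highly polygenic trait might need more. If the causal genes don't interact, I should expect little gain. To see what chance produces, I can shuffle case-control labels and repeat everything, including the shortlist selection.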